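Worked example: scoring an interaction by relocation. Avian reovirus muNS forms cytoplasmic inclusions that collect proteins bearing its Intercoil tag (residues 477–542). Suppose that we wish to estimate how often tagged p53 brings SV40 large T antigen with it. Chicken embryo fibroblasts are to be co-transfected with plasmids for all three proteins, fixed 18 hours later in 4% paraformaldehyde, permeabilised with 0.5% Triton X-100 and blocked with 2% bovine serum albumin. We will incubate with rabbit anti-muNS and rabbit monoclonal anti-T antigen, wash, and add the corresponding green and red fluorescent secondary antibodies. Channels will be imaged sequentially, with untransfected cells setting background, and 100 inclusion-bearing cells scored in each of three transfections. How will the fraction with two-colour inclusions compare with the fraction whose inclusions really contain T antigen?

I start with what makes an inclusion red. The microscope detects the red secondary antibody, which recognises rabbit IgG regardless of what that IgG has bound. Both primaries here are rabbit, so both secondaries must be anti-rabbit, and each will bind both primaries. That one primary is monoclonal makes no difference. An inclusion is a dense mass of muNS coated with rabbit anti-muNS, so I expect it to collect plenty of both colours.

What would I see if p53 brought no T antigen at all? I would still see green and red inclusions, closely matched in shape. Sequential imaging limits spectral bleed-through, but here the red dye really is on the inclusion. Untransfected cells will not expose the problem, because they have no muNS and will look reassuringly dark. Any T antigen left in the nucleus would also appear in both colours.

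I also wonder whether T antigen could stick to inclusions without p53, or whether its antibody could recognise muNS. Either would have to be substantial to produce convincing enrichment, and I have no particular reason to expect that. T antigen normally goes to the nucleus, and a monoclonal is unlikely to recognise an unrelated viral protein. These are minor possibilities beside the shared secondary binding, which affects every stained inclusion.

So I expect the two-colour fraction to be close to 100%, whatever the true fraction is. It will overestimate recruitment to the extent that inclusion-bearing cells lack recruited T antigen, for example because they missed a plasmid. I would switch to a mouse anti-T antigen with cross-adsorbed, species-specific secondaries, or directly label the two rabbit primaries and omit the secondaries. Cells expressing muNS and tagged p53 without T antigen should then have green-only inclusions, and omitting tagged p53 instead would check that recruitment depends on it.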